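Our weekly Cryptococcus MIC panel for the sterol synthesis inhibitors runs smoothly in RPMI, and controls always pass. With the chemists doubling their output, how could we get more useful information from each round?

I'd get more from the same plates by reading OD600 and fitting dose-response curves. IC50 and maximum inhibition can separate analogues that share an MIC. Keep one reference compound from the series in every run, so the chemists can tell real gains from weekly variation.

Air incubation can understate sterol inhibitors' activity against C. neoformans, so try one round in both air and host-like 5% CO2, including inactive analogues. Match temperatures and check growth and pH. Not every series will shift, but if MICs reproducibly fall fourfold or more, add CO2 routinely.

Before discarding the plates, spot 10 µL from clear wells onto drug-free agar for a rough indication of which compounds kill.

Reserve extra work for the best few. Start with mammalian cytotoxicity and an MIC with serum, then add a fluconazole-resistant isolate to look for cross-resistance. For each new scaffold, run a GC-MS sterol profile to confirm the target step.

If capacity gets tight, screen new compounds once and replicate only the promising ones.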